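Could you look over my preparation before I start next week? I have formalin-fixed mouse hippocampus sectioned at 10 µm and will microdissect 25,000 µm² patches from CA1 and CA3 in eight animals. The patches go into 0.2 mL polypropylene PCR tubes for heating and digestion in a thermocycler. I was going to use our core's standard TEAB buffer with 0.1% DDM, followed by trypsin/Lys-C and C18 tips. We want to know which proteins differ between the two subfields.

Keep the DDM in your extraction buffer. Detergent can become a liability when tissue is digested in droplets hanging from a Teflon chip, where the small, inert contact area probably leaves little adsorption to block. Your samples will be in polypropylene tubes, whose walls readily bind scarce proteins and peptides, so the usual reason for adding it stands.

1. Collect matched areas from both subfields of every mouse, preferably in low-binding tubes from one lot. Confirm each capture and spin the tissue to the bottom.
2. Add the core's standard volume of TEAB with 0.1% DDM, making sure that the patch is submerged. Set up reagent-only and empty-membrane tubes alongside.
3. Run the core's decrosslinking programme with the heated lid on to limit condensation. Keep both subfields from each animal in the same batch.
4. Let the tubes cool, spin them briefly, and add trypsin/Lys-C. Digest at 37 °C for the core's validated time in the original tube, since every transfer exposes fresh plastic.
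5. Stop the reaction with formic acid, load conditioned C18 tips, and randomise the injection order.
6. Specify fixed cysteine alkylation in the search only if you actually alkylated. Review protein counts, missed cleavages and the blanks before going further.
7. Compare normalised log intensities between CA1 and CA3, paired by mouse, and control the false discovery rate.

Detergent results are not uniform across laboratories, so confirm that the core has checked this dose on similarly small brain samples. If it has not, use spare sections to try the standard dose, a lower one and none, with five matched patches apiece and separate searches. Otherwise, go ahead as you proposed.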